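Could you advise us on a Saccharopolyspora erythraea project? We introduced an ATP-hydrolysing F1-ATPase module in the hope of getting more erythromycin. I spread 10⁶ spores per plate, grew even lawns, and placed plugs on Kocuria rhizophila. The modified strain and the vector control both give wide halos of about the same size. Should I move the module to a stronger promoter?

The telling detail is that your control already gives wide halos from a million spores. Crowding can induce antibiotic production, probably by exhausting nutrients, so the control may have the very energy shortage you engineered. Replate before you reclone.

Spread about 10³ viable spores of each strain per plate, with further sets at 10⁴ and 10⁵. Keep the agar at 20 mL per 9 cm dish, since volume sets the food per spore. Cut plugs from similarly covered areas on your usual day, and a day either side. Choose the condition where both strains grow reliably and control halos stay small, then repeat it independently. Weigh dried mycelium from parallel cellophane cultures, because extra growth can also widen a halo.

Halos grow only with the logarithm of concentration, so compare mycelium and agar extracts on one LC-MS instrument before declaring no effect.

This advice rests on limited Streptomyces evidence, and results from other labs are mixed. Your density series will show whether it applies to Saccharopolyspora.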